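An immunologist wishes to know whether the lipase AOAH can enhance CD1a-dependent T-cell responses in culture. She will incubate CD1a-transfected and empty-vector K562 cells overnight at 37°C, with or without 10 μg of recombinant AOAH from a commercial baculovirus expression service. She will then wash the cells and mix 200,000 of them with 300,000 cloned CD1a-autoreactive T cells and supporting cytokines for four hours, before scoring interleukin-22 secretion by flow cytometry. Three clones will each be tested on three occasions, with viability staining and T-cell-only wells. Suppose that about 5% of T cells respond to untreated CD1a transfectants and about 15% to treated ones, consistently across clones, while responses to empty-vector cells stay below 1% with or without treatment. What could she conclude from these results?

Overnight, a K562 cell sits in enzyme that can cleave phospholipids, while its CD1a cycles between the surface and early endosomes and exchanges lipids. Washing removes free enzyme but leaves lipids held in the CD1a groove. Some may exchange during the next four hours, but that would weaken the effect, and the threefold rise shows that enough of the altered state survives.

The T cell then meets washed cells and supporting cytokines. Direct stimulation by residual enzyme or cytokines should also appear with empty-vector cells, where responses remain below 1%. Four hours is sufficient for an established clone to begin secreting IL-22.

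A contaminating protein from the expression system would accompany AOAH throughout. To explain the result, it would have to produce an effect that survives washing and triples responses in three clones, without activating them in the absence of CD1a. A trace lipase or something that improves costimulation could do this, so the controls do not strictly exclude it. However, nothing here points to one, whereas AOAH is the main component and has known phospholipase activity that offers a direct route to altered CD1a lipids. It is much the likelier cause.

She could reasonably conclude that treating presenting cells with recombinant AOAH enhances CD1a-dependent IL-22 responses in these clones, by about threefold under these conditions. The results do not yet establish that catalysis is required or identify the lipid involved. A catalytically inactive AOAH made in the same system, alongside surface CD1a staining, would be the natural next step.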